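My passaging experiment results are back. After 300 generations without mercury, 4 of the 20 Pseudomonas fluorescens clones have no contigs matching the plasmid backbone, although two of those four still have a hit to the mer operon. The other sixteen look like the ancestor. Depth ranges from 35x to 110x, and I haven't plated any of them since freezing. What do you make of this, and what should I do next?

Most likely all four clones lost the plasmid, and in two of them mer moved to the chromosome first. Mercury resistance often sits on a transposon, and chromosomal capture is well documented in P. fluorescens with pQBR plasmids. Confirm the loss in the reads, though, because an assembler can occasionally drop a whole plasmid even at good depth. The main alternative for the two mer hits is a few contaminating reads from a plasmid carrier, or a match to a native chromosomal homologue.

First, map reads from all twenty clones and the ancestor to the ancestral chromosome and plasmid together. Nearly complete backbone coverage, at a depth relative to the chromosome like that in your sixteen carriers, means the plasmid is still there. Capture with plasmid loss should give the whole transposon at about chromosomal depth or higher, with essentially nothing across the backbone. Thin coverage of both mer and backbone suggests contamination or a mixed culture, which needs restreaking. A partial, low-identity hit also present in the ancestral chromosome is just a homologue. Then look for reads joining the transposon ends to chromosome, using breseq or ISMapper. Tn3-family transposons usually leave a 5 bp target duplication.

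Meanwhile, streak the four from frozen onto nonselective agar, alongside the ancestor and a plasmid-free control. Patch about 20 colonies each onto plates with and without mercury, using your usual selective concentration or around 20 µM HgCl₂. Starting without mercury avoids enriching rare carriers. Run PCR on a few colonies for merA, two backbone loci and a chromosomal control. I'd expect two clones to be sensitive and negative for both mer and backbone, and two to be resistant with merA only. PCR across the insertion junctions confirms capture, with long reads as the fallback if repeats obscure the site.

Call variants in the other sixteen too, because retention often involves compensatory mutations that gene-content comparisons miss. Look at gacA and gacS, and PFLU4242 if this is SBW25. Finally, check whether the two mer-only clones share a population and insertion site, since they could represent one event. To estimate loss frequency, screen around 100 colonies per population.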